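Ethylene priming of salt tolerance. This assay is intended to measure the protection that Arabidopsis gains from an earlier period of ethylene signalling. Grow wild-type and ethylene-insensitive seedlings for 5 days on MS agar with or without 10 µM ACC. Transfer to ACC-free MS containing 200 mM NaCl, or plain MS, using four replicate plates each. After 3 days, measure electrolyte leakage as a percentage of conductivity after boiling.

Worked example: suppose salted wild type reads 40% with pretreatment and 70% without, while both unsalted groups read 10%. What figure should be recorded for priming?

Each salted group is first compared with its own unsalted control. Salt adds 60 percentage points of leakage without pretreatment and 30 with it. The matching 10% baselines indicate that ACC alone has not altered leakiness, and dividing by boiled conductivity largely corrects for the smaller size of ACC-grown seedlings.

One remaining difference is that pretreated seedlings carry some ACC onto the salt plates. However, the agar supplying it has been left behind, and the small internal pool is converted to ethylene, conjugated or lost by diffusion. Ethylene escapes quickly, and signalling subsides once production falls. A tail lasting roughly hours is plausible, against 72 hours of salt exposure. To explain the result, that tail would have to provide most of the protection that is otherwise attributed to five days of signalling. It may contribute early, but is unlikely to dominate. A day on ACC-free medium before salting would test persistence if that stronger claim were needed.

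Adhering NaCl is another difference, and the unsalted controls cannot cancel it because it raises both conductivity readings only in salted samples. Even if it supplied a tenth of total conductivity in both salted groups, however, it would shrink their gap by only about a tenth. A brief, identical rinse in deionised water keeps this small.

Record priming as a 30 percentage point reduction in salt-induced leakage, calculated as (70 − 10) − (40 − 10). Expressed as relative protection, this is 30/60, or 50%. Apply the same calculation to the ethylene-insensitive seedlings, where little or no protection would confirm that the effect requires ethylene signalling.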